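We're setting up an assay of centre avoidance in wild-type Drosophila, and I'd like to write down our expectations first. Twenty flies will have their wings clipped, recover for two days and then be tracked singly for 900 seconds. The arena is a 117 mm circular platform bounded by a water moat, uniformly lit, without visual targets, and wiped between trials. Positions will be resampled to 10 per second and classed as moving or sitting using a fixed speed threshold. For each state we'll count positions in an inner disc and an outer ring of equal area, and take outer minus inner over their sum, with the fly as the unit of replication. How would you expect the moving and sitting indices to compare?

The detail that matters for interpreting this index is where the equal-area boundary falls. With a platform radius of 58.5 mm, the inner disc extends to about 41 mm, leaving an outer ring only 17 mm wide. Uniform occupancy gives zero, and an index of 0.5 means that three quarters of positions lie in that ring.

Could the geometry produce a difference between states by itself? A flightless fly reaching the moat slows, probes the water and turns, so a fixed speed threshold will class some edge manoeuvring as sitting. That pushes the sitting index up a little. However, brief turns contribute only a few samples each, whereas a 30-second rest contributes 300. With a threshold just above tracking jitter, real stops should dominate the sitting count, so I would not expect this to decide the comparison.

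The behaviour points in the same direction. Flies explore boundaries, including those without walls, and tend to stop near them. Walking includes stretches along the edge, but also crossings of the centre, which dilute the outer preference. Without stripes, nothing draws the flies repeatedly across the middle, so the moving index should still be above zero.

I would write down that **both indices will be positive, with the sitting index probably the higher**. Rough guesses are 0.2–0.5 for moving and 0.4–0.7 for sitting, and I am more confident of the signs than of the size of the difference. Sitting values will also vary more between flies, because a few long rests can determine an animal's score, and an occasional fly that settles centrally will be negative.

Calculate sitting minus moving for each fly and report the paired difference with its confidence interval. A positive difference would mean that flies are more concentrated at the periphery when stopped than when walking.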